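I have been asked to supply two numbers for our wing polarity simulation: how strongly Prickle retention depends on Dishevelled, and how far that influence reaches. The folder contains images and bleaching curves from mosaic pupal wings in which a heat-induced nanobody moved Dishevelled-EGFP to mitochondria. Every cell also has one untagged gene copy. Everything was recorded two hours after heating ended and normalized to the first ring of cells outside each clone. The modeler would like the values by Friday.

A quick fit could put both numbers near zero when neither is. Prickle can leave junctions and return within an hour, so these images may show only the aftermath. The release can also reach distal untagged cells, which means that dividing by the first ring erases the spread I am supposed to measure. I cannot assume that the untagged copy protects anything, because sudden capture can act dominantly. Null clones are no substitute, as their Prickle can stay junctional.

I need new samples, and the first two steps matter most.

1. I will induce at 38°C for 90 to 120 minutes, never longer because pupae die, and fix at once and every hour afterward. I will include uninduced, heat-only and nanobody-without-target animals, raising leaky stocks at 18°C.

2. I will place a circle of constant size in each cell's cytoplasm, clear of membranes, working outward proximally and distally. I will average within wings and normalize where each profile settles to baseline. The early height and reach of that profile are what the simulation should reproduce.

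3. I will record asymmetry apart from membrane signal, so that patchy, unpolarized Prickle does not count as recovered.

4. I will compare the fusion in null and untagged backgrounds, and stain to locate the untagged protein. A steady blot band cannot show that it still works.

5. I will calculate stable amount as prebleach intensity × (1 − normalized recovery plateau) for several partners, since Frizzled may loosen while Flamingo still looks normal.

6. I will repeat the removal by protease cleavage, timing its recovery separately, and check partner totals, E-cadherin and the cytoskeleton for degradation or general damage.

The evidence for dominance covers only one scaffold in one tissue with one endogenous copy. I will try two copies as well, and tell the modeler that Friday's data cannot yet fix either parameter.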